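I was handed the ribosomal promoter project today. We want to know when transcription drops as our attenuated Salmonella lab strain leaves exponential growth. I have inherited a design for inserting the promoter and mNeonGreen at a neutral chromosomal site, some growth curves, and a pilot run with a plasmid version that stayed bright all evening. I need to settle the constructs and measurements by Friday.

Each reading comes from protein that has been made, has matured and has not yet been removed. As growth slows, dilution slows too, so a stable reporter stays bright after transcription falls. I need an ssrA degradation tag.

My instinct is AAV, which sits between fast LVA and slow ASV. But the published half-lives mostly describe plasmid GFP, and I will have one gene copy. AAV could leave me with nothing even from this strong promoter, probably because the smaller supply gets destroyed before it matures. Besides, mNeonGreen is especially sensitive to tags. I will start with ASV, expecting to keep a little over half the brightness and get a half-life of around an hour.

First, I will confirm that our attenuation leaves ClpXP intact, since ASV and AAV both need it. Any faster tag gets tested only alongside ASV. If we move to single cells, I will also check variability, which LVA can increase.

Next, I will build an untagged control at the same site and compare both strains with the nonfluorescent parent. There may be little signal to spare. If only the tagged strain is dark, I will suspect excessive degradation and raise expression, or weaken the tag if it is a faster one.

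Then I will check drug sensitivity, arrest translation with chloramphenicol and spectinomycin, and read every ten minutes for three hours. For each strain I will calculate (fluorescence − background) / optical density, then find when tagged divided by untagged falls to half its starting value. If we change colors, I should expect slower decay, and mScarlet-I might brighten initially as it matures.

Finally, I will repeat this in exponential and early stationary phase and confirm that the reporter follows a known shutoff. These expectations rest on narrow evidence, and other labs' results are mixed. Prolonged starvation would need its own check.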